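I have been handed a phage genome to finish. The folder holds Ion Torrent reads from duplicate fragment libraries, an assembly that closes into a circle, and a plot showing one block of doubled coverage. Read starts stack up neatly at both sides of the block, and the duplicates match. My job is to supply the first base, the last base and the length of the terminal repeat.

What do those stacks establish? They only locate fragment ends. Missing terminal DNA would pull stack and coverage step inward together, in both duplicates. One end could be right and the other about 75 bp short, though that figure is too thinly supported to use as a correction or limit. I will label both positions approximate and the length a likely minimum. Then I will Sanger-sequence virion DNA outward from primers inside the repeat, 150–250 bp from each candidate, taking the base before the untemplated A where the signal roughly halves.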